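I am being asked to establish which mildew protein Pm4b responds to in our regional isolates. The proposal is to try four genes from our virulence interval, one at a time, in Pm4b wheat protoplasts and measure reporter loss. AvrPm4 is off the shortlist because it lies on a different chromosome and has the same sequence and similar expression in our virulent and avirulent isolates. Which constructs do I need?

Our virulent isolates still express an unchanged AvrPm4, and that is the protein Pm4b recognises. My interval probably holds its suppressor, SvrPm4, which kills nothing with Pm4b alone and would be missed by the proposed screen. One virulent isolate's allele is known to reduce AvrPm4-triggered death, unlike an avirulent isolate's, though ours still need checking. I will order both alleles of all four genes, test each in Pm4b cells with and without AvrPm4 at equal total DNA, and select for reduced death specific to the virulent allele.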